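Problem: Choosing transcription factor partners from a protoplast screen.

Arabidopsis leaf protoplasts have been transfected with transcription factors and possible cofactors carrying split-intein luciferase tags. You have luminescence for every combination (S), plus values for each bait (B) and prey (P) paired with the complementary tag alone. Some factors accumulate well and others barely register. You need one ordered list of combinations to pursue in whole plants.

Cause: Abundance contributes to brightness, but nonspecific light may climb far more gently than B × P does. Dividing by that product can therefore replace a preference for abundant factors with a preference for scarce ones.

Remedy:

1. Assemble several dozen combinations with no plausible association, such as your factors with unrelated nuclear proteins. Cover the whole span of B × P.
2. Transfect them in one protoplast batch with the candidates, established partners and tag-only controls.
3. Regress log10 S on log10(B × P) for the implausible combinations only, obtaining intercept α and slope β.
4. Order candidates by log10 S − α − β·log10(B × P). A value of one means ten times the expected background.
5. Pursue those exceeding 95% of the negative combinations.

Verification: Evidence for this correction comes from a single assay setup, so never import a slope into protoplasts. Check that spare negatives, excluded from the regression, form a flat band, and see whether established partners rank better than under division. A low score does not rule out binding.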